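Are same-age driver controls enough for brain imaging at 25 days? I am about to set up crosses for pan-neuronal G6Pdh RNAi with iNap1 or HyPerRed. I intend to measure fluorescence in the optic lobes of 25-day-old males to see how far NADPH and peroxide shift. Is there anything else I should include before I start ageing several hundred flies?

Check a handful of 25-day brains for visible, responsive sensors before you age hundreds. Put RNAi, driver control and sensorless samples through exactly the same acquisition settings.

The evidence is only anecdotal, but both sensors seem to go dark after weeks of this knockdown, with controls keeping more fluorescence. Your comparison could then make stressed neurons look low in peroxide. Be suspicious if both signals drop, as oxidation should brighten HyPerRed while dimming iNap1 at 405 nm excitation.

To test responses, start by trying what works in digitonin-permeabilized larval eye discs. That means 100 µM cumene hydroperoxide reversed with 40 µM NADPH for iNap1, and 600 µM H2O2 reversed with 10 mM pyruvate for HyPerRed.

Also hold back flies for histology and a 4-hydroxynonenal stain (1:100, divided by N-cadherin at 1:10 in the mushroom body calyx), so you can measure late damage regardless.

If both genotypes beat background and respond, scale up. If either doesn't, list those samples as unmeasurable and switch to a younger age where both pass.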